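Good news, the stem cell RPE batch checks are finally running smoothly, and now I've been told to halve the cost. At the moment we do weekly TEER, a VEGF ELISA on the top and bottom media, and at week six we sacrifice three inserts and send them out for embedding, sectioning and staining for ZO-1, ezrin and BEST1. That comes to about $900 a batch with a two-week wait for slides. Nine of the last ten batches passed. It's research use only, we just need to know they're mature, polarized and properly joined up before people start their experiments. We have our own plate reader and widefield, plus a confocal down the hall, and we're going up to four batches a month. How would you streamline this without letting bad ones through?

Replace the outsourced sections, probably your biggest cost, with whole mounts. Fix one insert in 4% PFA for 15 minutes, cut up the membrane, permeabilize and stain for your three markers. Mount cells toward the coverslip and take confocal stacks, looking for continuous ZO-1, apical ezrin and basolateral BEST1. That takes two days. If pigment hides BEST1, cryosection a spare piece.

Keep weekly TEER, since it's nearly free, and read every insert before release. Run VEGF once, around week six, with batches sharing a strip-well plate.

Set cutoffs from your nine good batches, typically a TEER plateau above 200 Ω·cm² and higher basal VEGF after correcting for volume. Run both methods on two or three batches, confirm your criteria would have caught the failed one, then send out only borderline cases.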